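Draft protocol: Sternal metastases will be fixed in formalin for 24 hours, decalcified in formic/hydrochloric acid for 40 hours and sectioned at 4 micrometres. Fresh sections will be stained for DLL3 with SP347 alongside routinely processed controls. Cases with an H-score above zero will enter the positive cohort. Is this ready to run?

Comments: The specimens undergo a severe treatment that the controls escape, and the score ignores where signal lies. Such treatments may add signal as well as remove it, and neither safeguard would notice. Here, negative tumours could enter the cohort while weak expressers drop out.

Prolonged formic/hydrochloric acid can produce false membranous SP347 staining while weakening the genuine, granular cytoplasmic kind. The cause and frequency in tissue are unknown. Revise before starting:

1. Reserve soft tumour for embedding without decalcification wherever possible.
2. Record cytoplasmic and membranous staining separately.
3. Classify membranous-only, acid-treated cases as "indeterminate, possible decalcification artefact", whatever their H-score, and withhold them from the cohort without calling them negative.
4. Resolve them on undecalcified or validated, gently decalcified tumour, ideally from the same lesion.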